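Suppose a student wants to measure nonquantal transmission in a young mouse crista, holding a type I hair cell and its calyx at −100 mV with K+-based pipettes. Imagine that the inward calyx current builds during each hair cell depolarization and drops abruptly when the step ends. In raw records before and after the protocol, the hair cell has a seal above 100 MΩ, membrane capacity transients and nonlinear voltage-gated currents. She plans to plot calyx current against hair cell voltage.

**Question 1. When would a convincing calyx current be misleading?**

It would mislead if the hair cell pipette had lost its seal. In this preparation, depolarizing such a pipette still evokes graded, time-locked calyx currents in some pairs, and these resemble nonquantal transmission. The presynaptic record therefore decides whether a pair can be used. The same would hold with a K+-free solution, which is not known to remove the risk.

**Question 2. Does that problem arise here, and how can she tell?**

It does not. The necessary records are taken before and after the protocol, without leak subtraction or whole-cell cancellation. Steps of ±10 mV around −100 mV reveal the seal and capacity transients, and a wider series, such as −130 to 0 mV in 10 mV increments, reveals voltage-gated currents. A usable cell has a seal greater than 100 MΩ, transients and, unless filled with 4-AP, a nonlinear current–voltage relation.

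Her cell meets all three conditions at both times. An open pipette would instead measure around 10 MΩ, show no membrane transients and give a straight current–voltage line through zero.

**Question 3. Should the abrupt drop change her analysis?**

No. A gradual rise followed by a sudden fall at offset is the normal shape of an intact response at these holding potentials. The suspicious shape is a symmetric pair of jumps at onset and offset, and she has neither that shape nor a failed electrode.

She should go ahead as planned. For each sweep, she subtracts the calyx baseline measured before the step, averages the current over a fixed window near the end of the step and plots that value against hair cell voltage. She then reports the curve as the voltage dependence of transmission in this pair.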